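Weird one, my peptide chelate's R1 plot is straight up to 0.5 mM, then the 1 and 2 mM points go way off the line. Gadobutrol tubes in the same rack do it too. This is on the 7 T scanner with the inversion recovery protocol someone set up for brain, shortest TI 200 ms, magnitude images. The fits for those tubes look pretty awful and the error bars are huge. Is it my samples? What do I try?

It's almost certainly the protocol, since gadobutrol does the same thing. At 1 and 2 mM, its T1 should be roughly 250 and 130 ms, and your chelate's may be shorter. The signal nulls at about 0.69 times T1, so those tubes have crossed zero before your first image. You're fitting only the tail of the recovery, and a magnitude fit can also give the first points the wrong sign.

Rerun with about ten TIs, starting as short as the scanner allows, such as 20, 35, 60, 100, 170, 300, 600, 1200, 2500 and 5000 ms. Use a single slice spin echo IR with minimum TE, and an adiabatic inversion if available. Make TR at least five times the longest T1, or include it in the model. Buffer needs about 15 s, so it saves time to run the concentrated tubes separately with a TR of 2 s and just the first eight TIs.

Keep the gain and image scaling fixed across TIs. Fit the absolute value of A + B exp(-TI/T1), with all three parameters free, because inversion is rarely perfect at 7 T. You can try that on your existing data first, which may rescue the 1 mM points.

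If the recovery curves still fit badly, check for clipping or gain changes, and for weak signal from a long TE. Only if the curves fit well and the plot still bends would I remake the top tubes. If gadobutrol straightens and your peptide doesn't, consider aggregation.

If you can't change the protocol, use 0, 0.02, 0.05, 0.1, 0.2, 0.3, 0.4 and 0.5 mM, replicating the blank and the lowest two. Your current slope up to 0.5 mM is probably usable for that range, provided those fits are clean and gadobutrol comes out around 3 to 5 mM⁻¹ s⁻¹. Some peptide chelates self-associate even where the plot looks straight, so check that (R1 minus buffer R1)/concentration is constant across tubes before quoting a single r1.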